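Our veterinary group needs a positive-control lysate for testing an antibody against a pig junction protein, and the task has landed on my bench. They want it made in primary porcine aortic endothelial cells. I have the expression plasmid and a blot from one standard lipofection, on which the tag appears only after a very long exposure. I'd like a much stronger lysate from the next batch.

Add 5 µM MRT67307 at lipofection, and replenish it when rinsing off the complexes at 4 hours. That second dose is essential. I'll keep complete medium, use only 2.5 µg DNA per million cells, withdraw the drug at 24 hours, and lyse at 48.

Extra plasmid is a poor bet, because innate DNA sensing probably holds expression down through TBK1/IKKε, which this drug blocks. Human endothelial cells give roughly four- to fivefold more protein. Pig cells may differ, so I'll blot a zero-to-5 µM titration first and watch their health.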